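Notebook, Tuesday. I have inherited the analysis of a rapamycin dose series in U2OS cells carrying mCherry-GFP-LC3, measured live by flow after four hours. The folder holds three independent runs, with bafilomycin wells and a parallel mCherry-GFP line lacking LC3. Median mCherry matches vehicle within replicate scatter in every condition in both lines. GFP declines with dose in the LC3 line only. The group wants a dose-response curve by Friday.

My first thought is to use per-cell GFP/mCherry, so I need to know whether the denominator is trustworthy. That ratio misleads when lysosomes break down enough mCherry for red to fall alongside green. The shared loss cancels, and I would then have to score each colour separately against the line without LC3.

Here, red matches vehicle at every dose and in the bafilomycin wells. There is no shared change to cancel. The control line is also flat, so I see no sign of a nonspecific fluorescence effect. The ratio is appropriate, and it will reduce the noise from cells expressing different amounts of reporter.

I will gate live, reporter-positive singlets, calculate GFP/mCherry for each cell, and take each well's median. After dividing by same-plate vehicle, I will plot against log dose, treating the three runs as my replicates. I will also confirm that bafilomycin largely blocks the decline before describing it as increased delivery to lysosomes.

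Reports on mCherry stability are mixed, so I will inspect red again if we lengthen the treatment or change lines.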